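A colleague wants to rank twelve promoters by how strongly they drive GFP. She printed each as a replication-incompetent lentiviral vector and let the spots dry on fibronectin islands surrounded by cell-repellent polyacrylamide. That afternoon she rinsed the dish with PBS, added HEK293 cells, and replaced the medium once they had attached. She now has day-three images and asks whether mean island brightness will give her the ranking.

Most people would wash as she did, to clear loose vector and cells. Yet either wash can increase mixing between islands, so a weak promoter could borrow brightness from its neighbour. Undisturbed vector stays largely where it dried. Before ranking, she should seed a fresh, unrinsed array, leave it still for 30 minutes at room temperature, and incubate it in the same medium. This advice rests on one laboratory's qualitative observation, which she can check by comparing fluorescent cell fractions on vector-free islands in washed and unwashed dishes printed together.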